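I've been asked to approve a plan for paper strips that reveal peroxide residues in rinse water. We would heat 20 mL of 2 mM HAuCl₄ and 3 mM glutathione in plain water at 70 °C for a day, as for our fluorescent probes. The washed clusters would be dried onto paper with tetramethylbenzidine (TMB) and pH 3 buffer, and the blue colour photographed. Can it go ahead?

What makes me pause is "as for our fluorescent probes". We would be changing the material's job without revisiting how it is made. Conditions selected for one kind of performance have no obligation to deliver another.

In plain water, this mixture sits near pH 2. That suits emission, but our strips depend on reaction rate. We'd get pale spots, and I'd probably blame the paper or decide that clusters can't detect low residues.

These particular clusters are about 30 times more active towards TMB when grown at pH 10. Gold oxidation state may be involved, though that is unproven, and size wouldn't tell me which kind I had. So I'll have 280 µL of 1 M NaOH added before heating and the pH confirmed near 10. We'll compare initial rates against a small unadjusted batch at equal gold before spotting any paper. The buffer on the strips stays acidic.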